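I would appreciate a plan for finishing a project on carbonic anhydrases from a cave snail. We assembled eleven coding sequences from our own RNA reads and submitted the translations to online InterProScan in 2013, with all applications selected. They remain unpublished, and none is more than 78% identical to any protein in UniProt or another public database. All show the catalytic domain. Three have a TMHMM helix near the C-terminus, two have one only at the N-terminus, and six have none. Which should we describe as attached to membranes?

You can work from the results you have. The web service of that era could leave out transmembrane predictions when a query was identical to a UniProt entry, apparently because it supplied stored matches without the licensed predictors. Your closest match is 78% identical, so these proteins would have been calculated afresh. The TMHMM hits in your output agree with that. Go ahead with the standard interpretation.

1. Confirm that each coding sequence is complete. Look for a plausible start codon and an in-frame stop, and align the translation with full-length homologs. This deserves most of your effort, because assembled transcripts often lack an end, and the ends are where anchors and signal peptides usually sit.

2. Tabulate the coordinates of the catalytic domain, each helix and any SignalP prediction for all eleven proteins.

3. Examine the three C-terminal helices. If each lies beyond the catalytic domain, call those proteins "predicted membrane-anchored". A signal peptide at the other end would fit an enzyme whose catalytic domain faces outward.

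4. Compare the two N-terminal helices with the SignalP calls. An overlapping signal peptide with a predicted cleavage site favors a secreted enzyme. Without one, the helix may be a retained anchor, so consult characterized homologs and leave the assignment open if the evidence conflicts.

5. Call the remaining six "predicted soluble" if they pass the completeness check. Report any partial sequence as undetermined.

6. Screen the proteins that have signal peptides for a GPI attachment signal. Some carbonic anhydrases are held at the cell surface by this lipid anchor, which TMHMM is not designed to identify.

In the methods, give the date of the run, the applications used and the origin of the sequences. Present the assignments as predictions, and use membrane fractionation if a central conclusion rests on the location of one enzyme.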